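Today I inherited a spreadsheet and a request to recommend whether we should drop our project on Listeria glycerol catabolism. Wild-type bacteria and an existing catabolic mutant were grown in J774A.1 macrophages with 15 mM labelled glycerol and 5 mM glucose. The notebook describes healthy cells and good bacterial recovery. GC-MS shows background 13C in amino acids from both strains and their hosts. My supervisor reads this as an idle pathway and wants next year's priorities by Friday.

Before I call the pathway idle, I need evidence that any tracer reached it. Glycerol has to pass through the macrophage first, and even the macrophages are blank. My main suspect is the glucose, since half that concentration can be enough to erase glycerol labelling in this system. Healthy cells offer no reassurance, and the mutant tells me nothing when the wild type has no signal to lose. On Friday I will call these data uninformative and ask for a repeat.

I cannot simply maintain the line on glycerol, because that harms it. I will expand it in ordinary medium and remove glucose only at infection, washing into glucose-free RPMI with 2 mM glutamine and 20 mM [U-13C3]glycerol. Every subsequent medium must also lack glucose. Dialysed serum seems prudent, though its benefit is untested.

I will run both strains together and stop after about six hours. A glucose-fed infection will give me a baseline for viability and bacterial counts. Adding tracer to that control will also test my diagnosis, which matters because the glucose effect is thinly documented.

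Next I will measure host and bacterial protein separately by GC-MS. After natural abundance correction, I will calculate percentage excess as 100 × Σ(i × fᵢ)/n, with fᵢ being the share of molecules carrying i labels among n carbons. I especially want to see triply labelled aspartate, which the bacteria make themselves.

If the wild type clearly exceeds its host and the mutant falls more than tenfold, I will recommend continuing. If everything stays blank, I still have a delivery problem to investigate. Even a positive result will not tell me how much glycerol contributes in glucose-fed cells, so my recommendation must leave that open.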